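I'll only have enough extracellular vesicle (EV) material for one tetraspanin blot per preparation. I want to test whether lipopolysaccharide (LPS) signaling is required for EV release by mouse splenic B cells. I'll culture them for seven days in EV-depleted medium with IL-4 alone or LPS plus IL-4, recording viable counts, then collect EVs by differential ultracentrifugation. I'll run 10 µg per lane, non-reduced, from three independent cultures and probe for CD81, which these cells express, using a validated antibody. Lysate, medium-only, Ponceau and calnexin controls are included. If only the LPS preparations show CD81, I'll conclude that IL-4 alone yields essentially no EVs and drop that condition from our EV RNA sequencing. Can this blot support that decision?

Your decision depends on a missing CD81 band meaning missing vesicles, so it helps to ask what else could leave that lane blank. A validated antibody, non-reducing conditions and Ponceau staining cover the main technical failures. The medium-only control addresses background from the medium, and calnexin helps flag cell debris.

Survival is likely to differ, since LPS drives proliferation while IL-4 alone supports far fewer cells over seven days. Your viable counts will show this, but loading 10 µg per lane removes the direct link to yield. The blot reports CD81 per microgram of pellet, and a pellet rich in protein from dying cells could dilute a real EV signal.

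The larger issue is whether EVs carry the same amount of CD81 in both conditions. Tetraspanins mark subsets of vesicles, and their sorting depends on the state of the cell. LPS profoundly changes B cells, so it could increase the CD81 loaded into EVs or shift release toward a CD81-rich subset. Cells given IL-4 alone could then release plenty of vesicles with too little CD81 to detect. Finding CD81 in their lysate would not exclude this, because expression does not guarantee export. Three cultures would reproduce the same pattern under either explanation.

That ambiguity matters for sequencing, since you could discard a distinct EV population and your only comparator for the effect of LPS on RNA cargo. Switching to another tetraspanin would have the same weakness, so you need a measurement that does not depend on a marker.

The blot therefore cannot support dropping the condition, and would show only that CD81 was detectable in the LPS preparations. Keep IL-4 alone in the sequencing plan, and reserve a small aliquot of each preparation for nanoparticle tracking, expressing total yield above the medium-only background relative to viable cell numbers over the culture. Because aggregates also count as particles, check a few microliters by electron microscopy. Drop the condition only if those measurements show that vesicles are essentially absent.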